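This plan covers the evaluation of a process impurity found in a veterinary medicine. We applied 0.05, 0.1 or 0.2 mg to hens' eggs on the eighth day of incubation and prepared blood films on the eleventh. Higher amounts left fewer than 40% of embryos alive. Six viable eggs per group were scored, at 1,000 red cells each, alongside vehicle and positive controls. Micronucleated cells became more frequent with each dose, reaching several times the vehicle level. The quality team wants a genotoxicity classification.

The classification will rest on the existing experiment. A toxicity limit under 1 mg/egg matters when micronuclei fail to increase, because the embryos may have died at doses too small to reveal damage. Such compounds need retesting with one application on day 9, when more may be tolerated. Here the counts already climb with dose, so early death has not concealed the response.

Calculate group means after replacing every count x with √x + √(x+1). Check validity first. The vehicle mean may lie at most two standard deviations above its historical mean, and the positive control at most two below its own.

Next, compare each dose with a threshold set four standard deviations above the historical vehicle mean, and run a one-sided umbrella Williams test at P < 0.05. Either criterion flags an increase. Verify that the flagged values lie beyond the historical range and that the transformed means remain dose-dependent.

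If these conditions hold, classify the impurity as positive. A clear positive stands without a later application, however low the doses were.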